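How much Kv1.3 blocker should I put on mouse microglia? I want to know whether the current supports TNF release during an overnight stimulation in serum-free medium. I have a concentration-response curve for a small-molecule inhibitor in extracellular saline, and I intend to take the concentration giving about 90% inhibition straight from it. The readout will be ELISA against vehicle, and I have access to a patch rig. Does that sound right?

Start from that concentration, but find out what it blocks after sitting in your medium. Your curve only describes the drug in saline.

The reason to bother is WAY 123,398. A dose that almost eliminates hERG1 current in saline blocks far less after a quarter of an hour in warm Opti-MEM, with no serum present. Nobody knows why. That is one drug, tested on hERG1 in HEK cells, and it isn't established whether Kv1.3 inhibitors do the same. If yours does, you could see normal TNF and wrongly dismiss the channel.

First, prepare your intended concentration and a higher one, each in three forms: freshly diluted in saline, warmed in your medium at 37°C for 15 minutes, and left in medium with microglia for the whole overnight period.

Next, put each on voltage-clamped Kv1.3-expressing cells, using your normal pulse protocol. Record in drug-free medium too, since medium alone might change the current. Percentage block is 100 × (1 − current with drug / current in the matching drug-free solution). Compare it across the three forms.

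If block drops, run the TNF experiment across a range that reaches a concentration still blocking strongly the next morning, and ask whether TNF tracks block. Let the recordings set that range, as there is no standard multiplier.

More drug can mean more off-target action. Include cells that lack Kv1.3 but express related channels, right up to your top concentration. Try a second Kv1.3 blocker, count the cells, and measure another secreted product in case you are suppressing secretion generally.

If your original concentration keeps its block through the night, stay with it. If it doesn't, move to one that does and run those controls. Without verified block, call a flat TNF result inconclusive.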